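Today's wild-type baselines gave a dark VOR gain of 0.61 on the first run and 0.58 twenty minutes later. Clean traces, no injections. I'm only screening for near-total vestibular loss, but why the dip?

Nothing is wrong. A change from 0.61 to 0.58 is about 5%, well within ordinary run-to-run variation, and both are normal dark VOR gains for a wild-type mouse at commonly used frequencies. If anything real lies behind it, the likeliest cause is slightly lower alertness as the animal settles, with a little habituation or a small calibration shift also possible. Two runs can't separate those from noise, and you don't need to.

Near-total vestibular loss gives gains close to zero, typically below about 0.1, so a difference of 0.03 won't change how you classify any animal. Carry on with the screen, using the same settling time and stimulus for each mouse, ideally around 1 Hz, where the normal response is strong.

When you do find a very low gain, repeat the run with the mouse alert and check that its eyes follow a moving pattern in the light. A preserved optokinetic response shows that the eye can move and the tracker can see it, which points to a true vestibular deficit.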